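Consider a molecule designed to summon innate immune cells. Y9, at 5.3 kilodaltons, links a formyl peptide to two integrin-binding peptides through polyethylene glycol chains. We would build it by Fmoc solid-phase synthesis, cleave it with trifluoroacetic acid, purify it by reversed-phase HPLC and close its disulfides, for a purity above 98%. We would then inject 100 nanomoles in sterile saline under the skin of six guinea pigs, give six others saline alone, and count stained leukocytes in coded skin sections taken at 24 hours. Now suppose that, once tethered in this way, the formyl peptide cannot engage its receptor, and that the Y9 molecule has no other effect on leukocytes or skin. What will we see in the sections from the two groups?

With Y9 itself inert, any difference would have to come from something accompanying it. Your purification and purity criterion were developed for ordinary peptides, and assume that by-products separate on the column and that the remainder is biologically negligible. Y9 deserves a second look because PEG can mask small structural differences, and free formyl peptides are very potent.

Even 0.1 mole percent of free formyl peptide would be 100 picomoles, potentially enough for a transient neutrophil response. However, the impurities likely to co-elute are near-complete PEG conjugates, whose formyl peptide is also tethered. A small untethered peptide should separate well, and the amide and ether links should survive handling. Any trace would also diffuse away and be degraded well before 24 hours, making a substantial lasting infiltrate unlikely.

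A saline control also assumes that the material brings no irritant that HPLC overlooks. Your dose is about 0.53 milligrams, carrying roughly tens of micrograms of trifluoroacetate, which tissue should quickly buffer and clear. Endotoxin matters greatly for proteins made in bacteria, but chemical synthesis has no comparable source. You would probably need nanogram amounts from water or handling, which is unlikely with clean preparation and easily checked on the final solution.

You should therefore see much the same picture in both groups: resident leukocytes and a few neutrophils and macrophages along the needle track, with no appreciable excess in the Y9 animals. A marked infiltrate would be unexpected under your assumptions and would justify testing the batch for endotoxin and free formyl peptide.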